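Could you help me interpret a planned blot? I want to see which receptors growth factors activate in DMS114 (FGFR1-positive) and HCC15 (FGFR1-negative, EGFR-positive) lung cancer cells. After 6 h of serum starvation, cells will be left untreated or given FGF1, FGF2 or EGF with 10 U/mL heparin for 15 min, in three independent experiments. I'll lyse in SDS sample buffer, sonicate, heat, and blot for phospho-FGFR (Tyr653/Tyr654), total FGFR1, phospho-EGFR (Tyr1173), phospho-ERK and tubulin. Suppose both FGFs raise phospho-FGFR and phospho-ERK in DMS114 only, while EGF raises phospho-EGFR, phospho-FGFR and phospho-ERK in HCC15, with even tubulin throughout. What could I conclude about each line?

You could conclude that FGF1 and FGF2 activate FGFR and ERK in DMS114, and that EGF activates EGFR and ERK in HCC15. You could not conclude that EGF activates an FGFR in HCC15.

That phospho-FGFR band is most likely phosphorylated EGFR. Antibodies against the FGFR activation loop can bind other tyrosine-phosphorylated receptors, and EGF produces a large pool of phospho-EGFR in exactly that lane. HCC15 also lacks FGFR1 and responds to neither FGF, even though FGF1 activates all four FGFRs, so there is little sign of a functional FGFR to transactivate. Replicates and even tubulin cannot exclude cross-reaction. In DMS114, the ligands, receptor expression and ERK response all agree, although the antibody cannot establish that FGFR1 is the only family member involved.

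Check the band's size, since EGFR runs near 175 kDa and FGFR1 at roughly 120 to 145 kDa. If it overlays phospho-EGFR and survives a selective FGFR inhibitor that abolishes the DMS114 signal, treat it as cross-reaction. An EGFR inhibitor would not settle this, because it would remove the band under either explanation.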